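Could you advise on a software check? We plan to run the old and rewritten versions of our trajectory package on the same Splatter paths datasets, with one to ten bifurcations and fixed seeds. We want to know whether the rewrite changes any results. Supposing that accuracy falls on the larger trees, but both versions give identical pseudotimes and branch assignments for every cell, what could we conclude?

You could conclude that the rewrite preserves behaviour on these inputs.

A score that drops as synthetic data grow more elaborate can reflect faults in those data. Splatter increasingly places unrelated branches side by side, which hurts some algorithms much more than others. Your larger trees may well be affected. For that to corrupt a conclusion, however, the conclusion must depend on the labelled tree being a fair standard.

Yours compares one output directly with another. Both versions receive the same matrix, tangled or otherwise, and the true labels play no part in deciding whether they agree. Keep all ten levels, compare the outputs cell by cell, and report the match. You need no screening or second simulator for that.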